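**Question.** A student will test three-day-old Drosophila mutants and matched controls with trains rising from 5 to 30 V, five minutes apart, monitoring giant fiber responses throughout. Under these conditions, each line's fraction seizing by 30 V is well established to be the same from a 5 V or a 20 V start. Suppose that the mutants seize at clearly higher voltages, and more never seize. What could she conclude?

**Model answer.** Each animal is challenged repeatedly, which raises the possibility that its response fades along the way. Successive mood-inducing clips, for instance, lose much of their hold on people's choices, for reasons unknown. In flies, weak early trains can apparently suppress later seizures in some genotypes, imitating a high threshold.

For that to explain her non-responders, flies spared the early trains would have to seize more often than flies given them. In both of these lines, the starting voltage makes no such difference, and that is the condition under which a single ladder suffices.

She could therefore conclude that the mutant is less susceptible. She should use the planned ladder, report the fractions seizing and first-seizure voltages, and treat non-responders with working preparations as having thresholds above 30 V.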